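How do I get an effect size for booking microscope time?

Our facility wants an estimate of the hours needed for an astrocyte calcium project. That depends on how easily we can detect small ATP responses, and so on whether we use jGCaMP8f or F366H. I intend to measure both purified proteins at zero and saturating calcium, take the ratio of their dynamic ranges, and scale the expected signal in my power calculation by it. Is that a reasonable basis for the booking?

Use the purified proteins to decide what to pilot, and get the effect size from astrocytes. Your proposed multiplier can go wrong in two ways.

The first is the buffer. Most recipes omit magnesium, although cytosol has it. With 2 mM MgCl₂, jGCaMP8f glows more at zero calcium and no more at saturation, so its range falls by around three quarters. F366H gives up much less. An assay without magnesium could therefore convince you that the mutant isn't worth piloting.

The second is that even a ratio measured with magnesium doesn't transfer to all cells. It fits F366H's severalfold benefit in HEK293T cells, but in primary endothelial cells you should expect only about double the parent's ATP response. I wouldn't assume either figure for astrocytes. Nor can you derive a correction from the mechanism, as the cellular benefit might come from weaker magnesium sensitivity, or from calcium affinity, resting activation or pH sensitivity.

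Try this sequence:

1. Dilute both proteins equally, to 0.5–1 μM, in 50 mM HEPES, 100 mM KCl, 5 mM EGTA and 2 mM MgCl₂ (pH 7.5, 20°C).
2. Record Fmin, saturate with CaCl₂ while maintaining the pH, and record Fmax. Use Fmax/Fmin to judge whether the mutant goes into the pilot.
3. Compare Fmax itself. F366H delivers less than half the parent's light, which matters when photon noise limits detection.
4. Image the candidates in your astrocytes under the project's conditions, keeping jGCaMP8f as the reference. Add GCaMP6f, since an established sensor can win in cells despite a smaller purified range.
5. Apply your ATP dose, followed by 2–10 μM ionomycin. Some cells won't respond to ionomycin, so don't rely on it alone.
6. Estimate response size, baseline noise and variation between independent cultures for each sensor.

Choose the one that resolves your small ATP responses most clearly, put its pilot values into the power calculation, and book the hours that result.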